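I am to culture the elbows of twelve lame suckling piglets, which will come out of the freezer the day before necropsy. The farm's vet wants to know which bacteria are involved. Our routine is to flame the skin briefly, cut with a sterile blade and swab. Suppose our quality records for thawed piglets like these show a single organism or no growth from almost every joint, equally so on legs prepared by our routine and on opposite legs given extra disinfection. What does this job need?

My first thought is that thawed piglets usually give mixed flora in about two thirds of joint swabs after flaming alone, and that 70% alcohol before the flame roughly halves this. That would normally make me add alcohol. But our records cover this same material, and mixed cultures are already rare with or without extra disinfection. Whatever the reason, there is little left to reduce. I will flame for 2–4 seconds, open each elbow with a sterile blade and swab the synovial membrane as usual, then read the growth alongside the lesions.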